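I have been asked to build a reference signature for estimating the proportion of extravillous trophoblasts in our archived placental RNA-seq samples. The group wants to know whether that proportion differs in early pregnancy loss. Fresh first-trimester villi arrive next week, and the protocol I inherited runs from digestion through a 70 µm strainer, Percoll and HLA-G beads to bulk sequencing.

Every estimate depends on what goes into my reference tube. The beads will also bring down weakly HLA-G-positive syncytiotrophoblast fragments, despite the earlier cleanup. If I lyse those too, my model could count syncytium as extravillous trophoblast throughout the archive. I will therefore inspect a Hoechst-stained aliquot, then micropipette the small mononucleated cells away from the large multinucleated bodies before lysis. I have no dependable figure for carryover, so I will count before and after picking. Sequencing the fragments separately will let me confirm that CGB expression is much lower in my reference.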